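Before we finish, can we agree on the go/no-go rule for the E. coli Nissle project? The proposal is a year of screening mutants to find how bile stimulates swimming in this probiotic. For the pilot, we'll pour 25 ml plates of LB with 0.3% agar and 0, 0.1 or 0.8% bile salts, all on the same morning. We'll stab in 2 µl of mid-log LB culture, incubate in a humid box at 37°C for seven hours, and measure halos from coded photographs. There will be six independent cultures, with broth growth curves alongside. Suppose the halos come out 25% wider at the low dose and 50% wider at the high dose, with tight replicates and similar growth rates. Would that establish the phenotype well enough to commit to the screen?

A halo reflects growth, swimming, chemotaxis and the resistance of the gel, so I'd want to know which of those the bile changed. Faster growth is an unlikely explanation if the broth curves match. Pouring equal volumes on one morning and using a humid box takes care of most drying differences, and coded photographs deal with measurement bias. Bile salts also bring sodium, but assuming a typical molecular weight near 420, 0.8% adds about 19 mM to the 86 to 171 mM usual in LB. The low dose adds only about 2 mM, which hardly explains a 25% gain.

What I can't dismiss is that bile salts are detergents. They lower surface tension, change wetting and may alter how a gel as weak as 0.3% agar sets. Cells could then travel more easily through the agar, over its surface or along the plastic beneath, without swimming any differently. Stabbing helps, but some of a 2 µl inoculum can well up onto the surface. Such a physical effect could rise with dose, repeat tightly across six cultures and leave broth growth untouched, which is exactly your proposed result.

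Would a nonmotile mutant settle it? It would expose passive spreading, but it would also stay put if bile merely eased the passage of swimming cells. The screen wouldn't readily rescue us either, since it would return flagellar and chemotaxis genes under both explanations. We need to see the response without agar. A negative result there would leave chemotaxis to bile or a gel-specific response open, but either would call for a different proposal.

I don't know that the halos would be an artefact, but I'm confident that they couldn't justify the year alone. I'd add a few days of tracking cells grown in liquid LB at the same three doses, filming away from the chamber walls. Make it a go only if the wider halos come with a reproducible increase in speed, run length or motile fraction.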